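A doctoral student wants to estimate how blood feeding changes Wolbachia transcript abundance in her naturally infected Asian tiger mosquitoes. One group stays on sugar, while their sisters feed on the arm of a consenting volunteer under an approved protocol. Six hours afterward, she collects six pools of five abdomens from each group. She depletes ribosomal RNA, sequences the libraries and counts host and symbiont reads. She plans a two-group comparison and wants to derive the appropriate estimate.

Begin with how the counts are produced. Symbiont reads, W, and host-mapped reads, H, both scale with sequencing depth. Depth therefore cancels in A = (W/H) × 1,000,000.

Let S be the mean log2 A on sugar, and let B be the change caused by natural blood. A fed group has the expected value S + B + P, where P is any effect of preparing the meal. Subtracting the sugar group leaves B + P.

When serum or plasma has been heat-inactivated, P can be large enough to cancel B, because heating disables components that stay active in the midgut. Separating the terms then requires a matched unheated meal.

These females fed directly from an arm. Nothing was heated or otherwise prepared, so P is zero and her planned comparison estimates B.

She should calculate log2 A for each pool, subtract the sugar mean from the fed mean, and obtain a Welch confidence interval with pools as replicates. Raising two to the estimate and its limits gives the six-hour fold change and its interval. Her two groups are sufficient.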